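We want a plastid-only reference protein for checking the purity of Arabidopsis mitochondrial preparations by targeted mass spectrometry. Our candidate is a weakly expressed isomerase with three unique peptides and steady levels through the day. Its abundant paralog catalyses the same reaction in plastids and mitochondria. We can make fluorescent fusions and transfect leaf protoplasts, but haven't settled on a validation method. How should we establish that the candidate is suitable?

A purity marker is useful because of where it isn't, and absence is especially hard to establish for a faint protein with a dominant functional twin. While the twin is present, imaging can show just one of the faint protein's compartments, even at high sensitivity. The reason hasn't been identified, and the evidence is limited to one gene pair, but your candidate fits the description.

Wild-type images could therefore approve an isomerase that also enters mitochondria. Your mass spectrometer might then detect genuine residents, which you would count as plastid contamination, and you would discard good preparations.

Validate it by imaging a native-promoter fusion in protoplasts from a confirmed knockout of the paralog, side by side with wild type. Run a UBIQUITIN10-driven fusion in wild type too, and include tagged paralog to show that you can detect mitochondrial labelling. At about 24 hours, use matched settings exposed for the faint compartment, and assess marker overlap in single sections, since projections can superimpose separate organelles.

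Signal seen only with overexpression is ambiguous, because it may be mistargeting. If the knockout also shows mitochondrial signal, choose another reference. That result wouldn't tell you how much is there in wild type, but you could no longer assume that there is none.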